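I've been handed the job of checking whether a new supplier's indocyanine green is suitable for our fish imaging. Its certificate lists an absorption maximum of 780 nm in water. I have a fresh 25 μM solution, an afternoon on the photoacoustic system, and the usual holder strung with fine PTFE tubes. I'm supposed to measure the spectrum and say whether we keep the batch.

I could reject perfectly good dye this way. It clings to PTFE and seemingly clumps, so I might see nearly level bands and a maximum around 800 nm. That number isn't well established, so I need controls.

I'll fill adjacent tubes with both sulfate standards, copper and nickel, and check the slices for a dye-only ring. After outlining entire tubes and removing background, I'll scale everything by copper's cuvette-to-scanner ratio, wavelength by wavelength. If nickel comes out right while the dye is ringed and redshifted, I'll suspect my tubing and judge the batch in a cuvette.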